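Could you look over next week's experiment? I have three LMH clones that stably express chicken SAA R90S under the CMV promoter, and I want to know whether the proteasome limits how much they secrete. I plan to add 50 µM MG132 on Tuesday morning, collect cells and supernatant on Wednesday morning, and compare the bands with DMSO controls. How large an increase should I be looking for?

Expect a decrease. In these cells, that dose and duration bring down SAA mRNA, even from CMV, and leave several times less R90S in the cells and over ten times less in the supernatant. You could wrongly dismiss the proteasome simply because there was less message to translate.

Here is how I would run it.

1. Seed an RNA well beside every protein well, for all three clones and their DMSO controls. Measure SAA by RT-qPCR after DNase treatment. Don't rely on another gene, since endogenous NF-κB mRNA stays level relative to GAPDH while SAA drops.
2. Try a gentler exposure first, say 5 µM for 4 hours. It may or may not spare the message. Blot lysates, as the supernatant may contain too little SAA by then.
3. Check polyubiquitin, viable counts and raw reference Cts at equal RNA input.

If the inhibitor works and the cells and message hold up, interpret the bands normally. If the message drops, stop comparing intensities and follow SAA turnover with a brief pulse-chase.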